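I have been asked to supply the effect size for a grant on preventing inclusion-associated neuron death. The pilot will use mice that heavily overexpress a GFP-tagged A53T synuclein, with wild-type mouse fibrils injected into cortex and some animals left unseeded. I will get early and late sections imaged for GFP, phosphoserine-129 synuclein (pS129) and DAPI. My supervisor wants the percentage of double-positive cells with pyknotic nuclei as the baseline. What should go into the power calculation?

That baseline could come out too low. A few GFP inclusions in such mice can be pS129-negative, often in pyknotic cells, and a double-positive rule drops them.

I'll set thresholds on unseeded animals, pick intense, compact GFP objects blind to pS129, and only then score phosphorylation and nuclei. Each mouse gets a pyknotic fraction with and without the rule. If the negatives raise it, bind a spectrally distinct amyloid dye and sit outside engulfing cells, I'll try a GFP-based definition first. Unconfirmed objects get their own column.

The grant concerns neurons, so I also need NeuN, GFAP and Iba1. Neurons hold about half of inclusions before day 50, while astrocytes hold about 90% later. Median survival with an inclusion is roughly a week in neurons, against more than 80 days in non-neuronal cells. A late pooled percentage would mostly describe astrocytes, and no section shows neurons already cleared.

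I'll run the calculation on early neuronal pyknosis under both definitions and budget for whichever needs more mice.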